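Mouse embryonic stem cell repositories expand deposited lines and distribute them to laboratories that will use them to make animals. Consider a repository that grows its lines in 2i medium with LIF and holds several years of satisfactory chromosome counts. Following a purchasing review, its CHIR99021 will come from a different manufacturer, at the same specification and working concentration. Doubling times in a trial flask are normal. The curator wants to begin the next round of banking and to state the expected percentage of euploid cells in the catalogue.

The archived counts describe cells grown with the former product, and should not be quoted for the replacement without a test. In rat ES cells, CHIR99021 from another source can roughly double aneuploidy, or worse, over about three passages, despite comparable stated purity and apparently normal growth. The evidence is limited even in rats, and it does not establish that mouse cells respond alike. Because a damaged bank would reach every recipient, a direct check is a reasonable precaution.

The first priority is to keep the seed stocks unexposed. Hold them frozen or in the former inhibitor, and retain enough of that compound to serve as a control. Set the minimum acceptable euploidy and the largest tolerable decrease in advance.

Next, divide a single karyotyped vial between two media that differ only in the manufacturer of the CHIR99021. Maintain both for no fewer than three passages of about 48 hours, and include a second line where possible. Prepare G-banded spreads and have them read without knowledge of the treatment. A normal mouse cell has 40 chromosomes. Record every loss and gain, since the chromosome affected may vary between lines. About 55 spreads per culture give 80% power to detect a decrease of 25 percentage points, and smaller decreases require considerably more.

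For euploid fractions p_old and p_new, obtained from n_old and n_new spreads, the decrease is D = p_old − p_new. Its approximate 95% margin is

M = 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

Accept the replacement when p_new meets the minimum and D + M is below the tolerable decrease. If that limit lies within D ± M, read more spreads. If the replacement fails, bank from unexposed cells using the former product.

Catalogue figures should then come from fresh counts, each recorded with the inhibitor's supplier and lot. Recipients should still karyotype their cells before injection.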